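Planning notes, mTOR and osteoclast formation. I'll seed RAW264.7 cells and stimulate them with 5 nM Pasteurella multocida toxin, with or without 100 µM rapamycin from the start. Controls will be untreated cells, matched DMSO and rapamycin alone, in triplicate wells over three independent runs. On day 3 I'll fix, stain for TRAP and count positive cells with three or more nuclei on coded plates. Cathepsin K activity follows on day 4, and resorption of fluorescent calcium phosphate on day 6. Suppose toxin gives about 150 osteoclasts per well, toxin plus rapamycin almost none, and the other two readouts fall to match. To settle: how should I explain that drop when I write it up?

All three readouts need living cells, so they would fall together whether rapamycin blocked differentiation or simply emptied the wells. Your controls could look perfect in either case. Rapamycin alone should give no osteoclasts, and a well of dead cells gives that same score. Matched DMSO tests only the solvent.

Whether this matters depends on the dose. Rapamycin inhibits mTORC1 in cells at roughly 1 to 20 nM, so 100 µM is thousands of times more than you need. At tens of micromolar it has effects beyond selective mTORC1 inhibition and is commonly cytotoxic. It is also well above its aqueous solubility, so some may precipitate even with serum present. Over three to six days, substantial cell loss or severe growth arrest is likely. Death need not be complete to erase your signal, because fusion depends strongly on precursor density. Even nanomolar rapamycin can slow proliferation enough to contribute.

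I would not write this up as evidence that toxin-driven osteoclast formation requires mTOR. The likeliest explanation at 100 µM is toxicity and too few healthy precursors, which would conceal any specific effect on differentiation. The defensible statement is that 100 µM rapamycin abolished osteoclast formation under conditions that did not distinguish these causes.

First check whether the protocol should read 100 nM. Then titrate roughly 1 to 100 nM, confirm loss of S6 or S6 kinase phosphorylation, and measure total nuclei and cell death on days 1 to 3 and at the later endpoints. If osteoclasts and early markers such as NFATc1 still fall in viable cultures at comparable density, you can attribute the drop to a requirement for mTORC1 signalling.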